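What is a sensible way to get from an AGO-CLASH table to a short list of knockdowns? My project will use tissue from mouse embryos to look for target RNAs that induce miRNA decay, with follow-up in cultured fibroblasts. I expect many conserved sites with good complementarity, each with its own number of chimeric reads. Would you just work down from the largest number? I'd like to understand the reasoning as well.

I wouldn't. In that setting, real triggers span a wide range of counts, and working downward can exhaust your budget before you reach them.

Enrich for your miRNAs with biotinylated probes. Select UTR or noncoding sites with conserved, perfect seed matches and conserved, extensive 3′ pairing, however few their reads. Per miRNA, test the three expressed sites with the lowest free energy of pairing to its 3′ region. Treat that as a practical starting order whose superiority is unproven.

The reason counts do badly is unsettled. They may mainly report ordinary binding, while decay usually demands extra 3′ pairing. Alternatively, they may be informative, with true triggers failing validation through tissue differences, partial knockdown or redundancy. You needn't resolve this first, as the shortlist and validation stay the same.

Not every lab sees the problem, so look up known triggers in your count and energy rankings, ideally using your fibroblasts. That won't reveal the cause, but if counts find them, use counts alongside pairing. Then run CRISPRi with two guides per candidate, and confirm hits by site deletion in normal and ZSWIM8-deficient cells.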